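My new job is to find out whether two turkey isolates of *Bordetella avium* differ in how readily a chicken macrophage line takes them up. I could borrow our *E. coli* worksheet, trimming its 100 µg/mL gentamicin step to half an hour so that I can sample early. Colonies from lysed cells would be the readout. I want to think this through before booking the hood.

Before anything else, I need to find a dose that kills both isolates in half an hour. I'll put each full inoculum in assay medium without cells, add 0, 0.1, 0.3 or 1 mg/mL gentamicin, wait 30 minutes, wash and plate it all. The untreated tubes have to grow.

My reason is the related *B. bronchiseptica* S798, which apparently needs around 1 mg/mL in that time, though the support is thin. Only about one in ten thousand of those bacteria is recovered from J774A.1 macrophages. If my yield is similarly small, a difference in drug survival could look like a difference in uptake. I can't assume that either number holds for *B. avium*.

Clean plates won't exclude survivors stuck to cells. They also won't reveal leaky macrophages, which let gentamicin in, so I'll check before lysis that lactate dehydrogenase release is near uninfected levels.

If the worksheet's dose clears both isolates, I'll keep it. Otherwise I'll take the lowest that does, or lengthen the exposure and repeat both checks if none works.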